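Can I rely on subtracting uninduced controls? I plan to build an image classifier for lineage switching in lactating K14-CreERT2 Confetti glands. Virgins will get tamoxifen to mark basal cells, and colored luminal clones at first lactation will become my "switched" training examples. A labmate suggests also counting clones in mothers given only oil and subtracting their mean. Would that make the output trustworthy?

Without those mothers, your classifier could learn to call background switching. K14-rtTA/TetO-Cre yields luminal clones at lactation with no inducer, despite strictly basal labeling in induced virgins. Your driver may behave differently, so score several oil-only mice of identical genotype, parity and stage.

Subtracting mean clones per epithelial area is a sensible starting estimate, but it cannot identify which individual clones switched. Similar rates point toward leak. Basal origin requires a clear excess, no luminal labeling during the pulse, and agreement from independent tracing. Name your training class "labeled luminal clone" and run the classifier on both groups.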